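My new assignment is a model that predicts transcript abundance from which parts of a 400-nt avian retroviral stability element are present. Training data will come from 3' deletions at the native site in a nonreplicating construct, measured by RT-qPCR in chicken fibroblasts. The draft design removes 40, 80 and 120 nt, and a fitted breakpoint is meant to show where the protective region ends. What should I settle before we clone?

A single breakpoint assumes that protection, once lost, stays lost. That is false for this element. All three drafted deletions lower RNA, whereas taking off 133–153 nt, which disposes of the flanking hairpin, leaves it close to normal. Trained on the draft, my model would fit nicely and give weight to about 120 nt that this site can do without.

No fitting trick replaces the missing constructs. I need two or three deeper endpoints, clearing the hairpin, with replicates and both intact and empty controls. Then I can let the curve fall and rise, and read the boundary from the smallest insert that still works.

Should I encode misfolding as the cause of the dip? That is only a guess, and each deletion also alters the downstream junction and spacing. I will leave mechanism out. Position must go in, because the core fails behind a premature stop further upstream, where the complete element works.

I am requesting deletions of 133, 143 and 153 nt before fitting anything.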